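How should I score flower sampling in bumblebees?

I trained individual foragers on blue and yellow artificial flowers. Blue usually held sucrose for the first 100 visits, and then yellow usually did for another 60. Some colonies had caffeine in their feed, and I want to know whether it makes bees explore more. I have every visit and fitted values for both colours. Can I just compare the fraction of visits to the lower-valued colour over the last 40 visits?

Your final 40 visits follow 100 in which blue was worth favouring, so "lower-valued" will mostly mean "blue, as usual". A bee can update her values and still be drawn to blue dozens of visits later. If caffeine strengthens that habit, your fraction rises without any extra exploration.

Confirm each bee's original preference. Assuming it was blue, calculate three rates, giving their denominators:

1. Count lower-value visits during stable performance before the swap. This is your cleaner exploration measure.
2. After the swap, count blue visits among occasions when blue was valued lower. Habit contributes here.
3. Do likewise for yellow. Expect few occasions, and remember that rapid relearning contributes.

General randomness should lift scores in both phases. A rise in the second rate alone suggests habit or slow relearning.

Next, fit all visits with P(blue) = logistic(βΔQ + κΔH), using blue-minus-yellow differences in value Q and trace H. Each trace begins at zero and moves a fitted fraction η towards 1 when its colour is visited, and towards 0 otherwise.

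These checks are unvalidated, so simulate your schedule to see whether you can distinguish higher κ (habit) from lower β (randomness). If not, report both interpretations.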